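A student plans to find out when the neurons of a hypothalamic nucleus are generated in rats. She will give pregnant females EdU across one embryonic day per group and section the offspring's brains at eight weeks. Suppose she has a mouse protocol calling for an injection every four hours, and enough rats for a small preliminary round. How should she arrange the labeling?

**1. What is wrong with the usual approach of injecting often and reusing that schedule every day?**

It catches dividing cells but ignores whether the pups will live. In ICR mice, four-hourly EdU over embryonic days E10.5–E11.5 lets somewhat more than half reach adulthood. Frequent injections over E11.5–E12.5, probably at the same spacing, leave almost all stillborn or abandoned. Success on one day therefore cannot vouch for the next.

**2. What works in those mice, and can she copy it?**

For E11.5–E12.5, four intraperitoneal injections of 15 mg/kg, six hours apart, yield adults. Fewer injections at the same dose mean less drug and less handling. Rats may tolerate labeling differently, so six-hour spacing is only a starting point for her.

**3. What should she do before committing the cohort?**

For each intended day, she should randomize a few concurrently pregnant rats to her planned schedule or no injections. She should compare pups weaned per pregnant dam, counting lost litters as zero, and adjust each day's schedule to supply the eight-week-old animals she needs.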